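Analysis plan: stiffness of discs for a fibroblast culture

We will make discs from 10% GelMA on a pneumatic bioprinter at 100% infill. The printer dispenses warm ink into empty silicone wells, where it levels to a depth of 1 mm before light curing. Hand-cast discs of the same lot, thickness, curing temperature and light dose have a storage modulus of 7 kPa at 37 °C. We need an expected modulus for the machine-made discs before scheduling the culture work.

We will use 7 kPa as the expected storage modulus. GelMA can end up more than ten times softer than its castings when printed into a gelatin microparticle bath, probably because particles become trapped in the ink and later melt out, leaving pores. Our ink goes into empty wells and levels before curing, so it takes up no particles and is effectively cast. With formulation and curing matched, no softening factor is warranted. We will schedule the cultures on that basis and confirm the modulus during routine rheometry at 37 °C.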